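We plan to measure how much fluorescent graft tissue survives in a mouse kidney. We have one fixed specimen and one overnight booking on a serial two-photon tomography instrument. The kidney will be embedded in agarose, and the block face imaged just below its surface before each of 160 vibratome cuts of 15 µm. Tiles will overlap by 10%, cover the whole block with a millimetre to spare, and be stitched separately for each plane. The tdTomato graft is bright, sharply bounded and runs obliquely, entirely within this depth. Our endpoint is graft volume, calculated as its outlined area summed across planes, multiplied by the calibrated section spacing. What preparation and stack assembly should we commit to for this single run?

Your endpoint depends on two things, the area outlined in each plane and the distance between planes. The outline really follows red light reaching the detector, so consider first what else could supply or remove it. Kidney tubules, blood and dying tissue all autofluoresce, but they should not rival a bright, sharply bounded graft. Scattering hides deep fluorescence, but you expose a fresh surface each time, so the last plane is seen through about as little tissue as the first. Neither clearing nor antibody staining would buy you much.

The oblique course might seem to call for fiducials and alignment between sections. However, each image is taken while the tissue is still in the block, so the planes already share the stage's coordinates. Sliding a plane sideways would not change its area anyway. Registration by image content could straighten a truly slanting graft, and any warping could alter the areas you want.

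Your overlap and margin should be ample for stitching, and the graft lies within the 2.4 mm you will traverse. Fixation may change its size, which simply means reporting fixed-tissue volume.

That leaves the cutting. Fifteen micrometres is thin for a vibratome, and slices may alternate between thick and thin. Provided the focus stays beneath that roughness, the stage advance still sets the spacing. The unrecoverable failure would be the smooth kidney pulling out of its agarose, which the usual covalent embedding is meant to prevent.

I would remove loose fat without disturbing the graft or capsule, embed in oxidised, crosslinked agarose, and run as planned. Stitch each plane from the stage positions and overlaps, then stack in acquisition order, with no added fiducials or registration between planes. Before leaving for the night, watch a few cuts in tissue above the graft to confirm that the block holds and the focal plane lies below the knife marks. I am confident this will give a sound volume.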